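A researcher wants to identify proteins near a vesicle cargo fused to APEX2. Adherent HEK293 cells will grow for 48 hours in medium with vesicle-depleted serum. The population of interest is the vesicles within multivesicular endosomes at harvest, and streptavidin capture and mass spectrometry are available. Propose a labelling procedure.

Model answer: Tiny compartments in a large culture volume raise the question of whether the target is too thinly spread to react detectably. Such dilution is probably why secreted APEX2 vesicles can stay unlabelled in conditioned medium, and are therefore pelleted before labelling.

That explanation needs vesicles that have dispersed into the liquid. These are still enclosed in endosomes, within a monolayer that the membrane-permeant reagents label readily. There is nothing to concentrate beforehand.

Label directly on the dish with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse the cells in RIPA buffer containing quenchers, and capture the proteins alongside the usual no-peroxide control.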